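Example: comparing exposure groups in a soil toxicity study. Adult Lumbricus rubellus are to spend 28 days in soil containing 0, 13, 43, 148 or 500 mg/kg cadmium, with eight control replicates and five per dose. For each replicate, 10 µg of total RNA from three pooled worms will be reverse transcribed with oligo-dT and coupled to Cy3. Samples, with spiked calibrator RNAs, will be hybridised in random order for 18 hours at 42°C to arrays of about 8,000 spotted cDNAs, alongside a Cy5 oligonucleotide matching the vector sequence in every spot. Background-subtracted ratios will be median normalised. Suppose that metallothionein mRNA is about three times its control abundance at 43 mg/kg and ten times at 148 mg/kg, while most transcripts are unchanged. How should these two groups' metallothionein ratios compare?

The normalised metallothionein ratio should be roughly three times as high at 148 mg/kg as at 43 mg/kg. The expected factor is 10 divided by 3, or about 3.3, which is a difference of about 1.7 on a log2 scale.

The Cy3 signal follows the abundance of the transcript, while the Cy5 oligonucleotide reports how much probe is in the spot. Their ratio corrects for printing differences, and because every array uses the same reference, that reference cancels when groups are compared. Dividing each group's ratio by the control ratio should give about 3 and 10.

Could the platform itself create the apparent dose response? It would need a bias that tracked cadmium dose. Every sample carries the same dye, so dye and sequence effects on metallothionein are shared across groups. Random hybridisation order keeps processing drift from lining up systematically with dose. Median normalisation removes overall differences in labelling and brightness, and it is valid here because most transcripts are unchanged. Arrays can compress large differences near saturation, but that would shrink the gap somewhat without creating it, and the spiked calibrators show the range over which the response is linear.

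With five replicates per dose, the 148 mg/kg group should stand clearly above the 43 mg/kg group, reflecting a real difference in metallothionein mRNA.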